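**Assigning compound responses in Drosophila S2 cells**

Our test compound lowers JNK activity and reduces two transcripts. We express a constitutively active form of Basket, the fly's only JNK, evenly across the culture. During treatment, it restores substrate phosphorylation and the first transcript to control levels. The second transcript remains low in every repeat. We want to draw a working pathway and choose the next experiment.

Basket has no sister JNK in these cells. A partial rescue can mislead when a treatment inhibits several family members and the construct replaces just one, leaving the others' outputs suppressed. Here the construct restores the whole family, so the ordinary interpretation applies.

1. Record the recovered phosphorylation and first transcript as positive controls, because they show that JNK signaling works in the compound's presence.
2. Draw the first transcript downstream of Basket, because restoring the kinase reverses its decline.
3. Draw the second on a separate branch from the compound, because it falls even when JNK activity is restored. Leave the mediator unnamed, since this experiment does not identify it.
4. Report that loss of JNK activity is not required for the second response under these conditions. There is no need for a knockdown panel comparing family members, because no inhibited relative remains to explain the result.
5. Direct the next experiment at the compound's other targets, using the second transcript as the readout, since those are now the likeliest route.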